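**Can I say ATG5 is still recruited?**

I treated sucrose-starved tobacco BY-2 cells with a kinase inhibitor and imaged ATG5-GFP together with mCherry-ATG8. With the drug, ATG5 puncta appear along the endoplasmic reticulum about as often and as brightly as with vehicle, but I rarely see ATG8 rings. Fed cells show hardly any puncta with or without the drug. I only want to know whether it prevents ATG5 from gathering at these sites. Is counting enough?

Count the ATG5 puncta per cell under identical acquisition and detection settings, and compare drug with vehicle across independent cultures. That answers your question.

The time to distrust such images is when an early marker turns diffuse. It could then be either soluble or spread over tiny membranes, and you would need fractionation and an ATG8 lipidation blot before blaming recruitment. Your ATG5 puncta are still there, so you are directly observing the gathering you asked about. Their dependence on starvation also argues against the drug simply clumping the reporter. You don't need a membrane preparation for this claim.

Code the files so that you score them blind, use equal stack depths and starvation times, and record background-subtracted spot intensity as well as number. Treat each culture as one replicate, and show the drug-to-vehicle ratio with its confidence interval beside the fed controls.

If the numbers match your impression, write that starvation-induced recruitment of ATG5 into puncta persists with the inhibitor. Report the scarcity of ATG8 rings as a separate observation.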